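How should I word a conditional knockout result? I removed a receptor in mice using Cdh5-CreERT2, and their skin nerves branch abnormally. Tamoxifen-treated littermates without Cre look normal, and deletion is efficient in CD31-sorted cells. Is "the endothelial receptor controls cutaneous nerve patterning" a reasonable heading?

That heading goes beyond your evidence. In skin, this line also recombines perineurium, the VE-cadherin-positive sheath of nerve bundles, where losing a receptor can change branching. Your CD31 sort excluded those cells, and littermates without Cre retain the gene everywhere. Say "required in Cdh5-expressing cells, including endothelial and perineurial cells," and state that you have not distinguished them. To favor either, separate them genetically. Krt19-CreERT tests perineurium without hitting skin vessels, though its sparse deletion makes a negative inconclusive. Keeping "endothelial" requires reproducing the defect with a driver shown to spare the sheath.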